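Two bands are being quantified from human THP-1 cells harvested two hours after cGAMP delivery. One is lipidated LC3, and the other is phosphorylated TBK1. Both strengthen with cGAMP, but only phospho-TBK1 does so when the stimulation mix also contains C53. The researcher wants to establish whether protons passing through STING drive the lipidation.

Roughly, lipidation equals STING delivered to post-Golgi vesicles multiplied by activity per delivered molecule. Testing the channel requires holding delivery constant. Yet C53 in the stimulation mix can nearly eliminate delivery, leaving pre-Golgi puncta that activate TBK1. Neither band distinguishes these explanations.

It follows that C53 belongs after Golgi arrival but before lipidation. Measure GM130-overlapping STING divided by total STING over time, dose at the maximum before LC3 puncta emerge, and keep the two-hour endpoint. Verify onward transport confocally. Because evidence for trapping is inconsistent between labs, image both schedules in these cells.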